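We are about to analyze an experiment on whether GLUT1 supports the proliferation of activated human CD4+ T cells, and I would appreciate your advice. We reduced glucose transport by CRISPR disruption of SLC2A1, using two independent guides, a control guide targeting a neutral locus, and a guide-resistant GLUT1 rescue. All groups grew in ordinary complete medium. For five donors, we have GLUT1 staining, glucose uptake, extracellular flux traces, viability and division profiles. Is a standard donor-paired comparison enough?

A donor-paired comparison is appropriate. I would ask for more if you had reduced transport with a compound such as WZB117. That drug can lower these cells' oxygen consumption at 1 µM, long before full glycolytic arrest at about 100 µM, so even a well-tolerated dose may hit both pathways. The evidence is sparse and mixed. Should you ever use it, check both rates over a dilution series and be prepared to find no clean dose.

You removed the transporter genetically, so that drug effect cannot be present. Your independent guides and rescue already address the specificity of the editing.

First confirm that GLUT1 staining and glucose uptake fell. Then gate on live cells, calculate the division index, and compare each guide with the control within donors, reporting effect sizes and confidence intervals. If both guides reduce division and the rescue restores it, conclude that GLUT1 supports proliferation in this medium. Any change in respiration that the rescue also reverses can be reported as a downstream consequence of losing GLUT1.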